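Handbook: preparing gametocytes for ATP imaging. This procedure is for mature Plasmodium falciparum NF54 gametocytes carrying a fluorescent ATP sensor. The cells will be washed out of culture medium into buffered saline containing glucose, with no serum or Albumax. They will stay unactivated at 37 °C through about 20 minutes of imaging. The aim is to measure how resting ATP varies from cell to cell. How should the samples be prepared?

A hasty review would reject this preparation for lacking serum, applying a rule that belongs to a different readout. When NF54 gametocytes are washed and activated without serum or Albumax, exflagellation is erratic even in ample glucose. Assays of its glucose dependence therefore keep 0.1% human serum throughout. Here the cells are never activated, so nothing depends on their ability to exflagellate.

1. Warm the saline and the microscope stage to 37 °C, because cooling encourages activation.
2. Wash the cells in the serum-free saline as planned. This clears away culture medium and gives every sample the same defined surroundings.
3. Keep glucose in the washes and the imaging chamber. With it present, resting ATP stays nearly steady over a recording of this length.
4. Use the same acquisition settings for every field, so that cells can be compared.
5. Finish within the planned 20 minutes or so, since saline is only a short-term holding medium.

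Go ahead with the usual serum-free preparation.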